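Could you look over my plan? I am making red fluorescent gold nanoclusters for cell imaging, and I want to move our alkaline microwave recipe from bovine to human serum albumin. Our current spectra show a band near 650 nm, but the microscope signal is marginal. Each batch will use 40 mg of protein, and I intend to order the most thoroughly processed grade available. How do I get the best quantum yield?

Check whether that processing includes defatting, because bound fatty acids make bovine albumin clusters modestly brighter. Order protein that is at least 98% pure and has not been defatted. Alternatively, give pure defatted albumin six palmitic acid molecules per protein, about 62 µL of a 15 mg/mL ethanol stock per batch, before or just after synthesis. With bovine albumin, expect roughly a quarter more yield. That gain may not carry over to human albumin, so split a fresh batch and compare a supplemented half with one given only ethanol.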